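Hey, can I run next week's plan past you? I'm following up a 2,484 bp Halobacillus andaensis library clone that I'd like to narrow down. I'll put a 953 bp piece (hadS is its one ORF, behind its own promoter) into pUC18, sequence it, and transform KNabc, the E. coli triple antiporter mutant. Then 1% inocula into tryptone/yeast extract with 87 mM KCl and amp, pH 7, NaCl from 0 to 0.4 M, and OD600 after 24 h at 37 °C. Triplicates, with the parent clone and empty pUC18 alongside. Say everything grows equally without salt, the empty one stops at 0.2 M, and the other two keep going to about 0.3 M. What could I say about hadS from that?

If I imagine this conclusion turning out wrong, what could have slipped past the controls? My first thought is a host suppressor mutation that restores salt tolerance independently of the insert. But it would have to turn up in the subclone cultures while sparing the empty vector, and happen to reproduce the parent's limit of about 0.3 M. That is conceivable if everything descends from one odd colony, but very unlikely with separate transformants.

Next I wonder whether something else on the fragment could be responsible. With only 953 bp, one ORF and a confirmed sequence, there is little room for another candidate, and an overlooked small RNA or peptide is a remote explanation. Equal growth without salt also argues against a general growth advantage.

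The step I really can't see is how the protein helps. KNabc could be rescued by sodium export, or by something less direct that reduces sodium entry or damage. That limits a claim about mechanism, but it doesn't undermine the growth result.

So I'd run it as planned. With that outcome, you could say that the hadS fragment is sufficient to raise KNabc's NaCl tolerance, supporting growth to about 0.3 M at pH 7 where the empty vector stops at 0.2 M, and that hadS accounts for the parent clone's phenotype at this resolution. The rest of the 2,484 bp insert is dispensable for that rescue. I'd call HadS a candidate Na+/H+ antiporter, keeping the firm label for a transport assay in everted membrane vesicles.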